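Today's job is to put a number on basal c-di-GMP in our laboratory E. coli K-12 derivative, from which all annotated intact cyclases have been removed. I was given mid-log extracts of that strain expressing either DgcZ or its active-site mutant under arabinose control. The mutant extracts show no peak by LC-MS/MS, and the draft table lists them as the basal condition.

An inactive cyclase can itself drive a near-wild-type pool below detection. A strain like ours might still have such a pool, fed for instance by a pseudogene with an intact catalytic domain past its premature stop. The evidence is narrow and other results are mixed, so I need to check here.

I will regrow both cultures beside the deletion strain and wild type carrying empty vector, with identical arabinose, antibiotic and harvest density. The empty-vector deletion strain supplies the basal value. If it also lacks a peak, I will report the detection limit as an upper bound. Meanwhile, the table should say "undetermined."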